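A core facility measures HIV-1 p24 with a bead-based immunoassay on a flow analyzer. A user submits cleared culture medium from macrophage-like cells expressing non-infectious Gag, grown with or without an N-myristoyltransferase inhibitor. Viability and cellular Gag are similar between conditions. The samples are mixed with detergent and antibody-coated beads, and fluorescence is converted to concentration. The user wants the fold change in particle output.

Start with what the beads capture. Let P be particle-associated Gag and S be soluble Gag. Both bind, so, assuming equal detection, the reading is T = P + S.

If f is the particle-associated fraction in vehicle medium, then

T(drug)/T(vehicle) = f × P(drug)/P(vehicle) + (1 − f) × S(drug)/S(vehicle).

Losing myristoylation blocks assembly and drives the first term toward zero. However, unassembled Gag can apparently still exit, enlarging the second term. The total can therefore roughly triple with no detectable particles. That magnitude rests on one engineered line and may differ here.

One reading cannot determine two unknowns, so P needs its own measurement. After clearing at 3,000 g for 10 minutes, retain an aliquot for T. Before adding any detergent, centrifuge the rest through 20% sucrose at about 120,000 g for one hour at 4°C. Blot equal shares of the pellets and calculate P(drug)/P(vehicle), which is the requested fold change. Assaying the upper layer checks S directly. Report the bead result separately as total supernatant p24.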